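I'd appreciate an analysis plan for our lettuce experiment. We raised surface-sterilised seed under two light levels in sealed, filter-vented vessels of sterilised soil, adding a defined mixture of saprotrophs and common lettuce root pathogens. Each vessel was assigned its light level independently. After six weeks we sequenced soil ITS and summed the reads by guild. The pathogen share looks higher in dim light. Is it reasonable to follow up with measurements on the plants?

Yes. Guild totals become misleading when an unnoticed plant, such as moss in outdoor pots, supports a parasite that drives the difference. That calls for checking hosts and refitting without it. Your sealed vessels contain only lettuce, and the pathogens you supplied are known to attack it, so the total means what you intend.

Compare the share between light levels, with vessels as replicates, and report the effect and its confidence interval as relative abundance. If it holds, score root lesions and test defence responses.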